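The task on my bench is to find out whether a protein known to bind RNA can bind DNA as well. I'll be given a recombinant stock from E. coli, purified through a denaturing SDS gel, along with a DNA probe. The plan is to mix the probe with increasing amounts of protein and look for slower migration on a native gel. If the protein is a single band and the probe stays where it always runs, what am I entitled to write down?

A shift appears when protein binds the probe and slows it, so the lane reflects the protein together with whatever came along from the bacteria. Various RNA-binding proteins bring host RNA with them. In coilin, that RNA survives boiling in SDS, the gel and electro-elution, and it weakens or hides DNA binding. Those two effects are established only for coilin, but a single protein band gives me no grounds to exclude them here. Unless this stock has already been shown to lack RNA, I'll assume some may be present.

First I'll take two aliquots and treat one with RNase before the probe goes in. My opening conditions, to be tuned, are those that clear visible RNA from human coilin: 30 minutes at 37°C, with 0.5 units of RNase A and 20 units of RNase T1 for each 500 ng of protein. The second aliquot sits through the same incubation without enzymes, and both go on one gel with one probe.

Second, I'll load probe with only the RNases, because RNase A can bind DNA. I'll also load treated protein with no probe, because any bacterial DNA will still be there and might look like a shift.

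Third, I must show that the treatment did its job, since a precipitated or incompletely digested sample gives a meaningless blank. The protein has to remain soluble, and stained agarose should show no RNA. An A260/280 near 0.5–0.7, read once the digestion products are removed, is a rough supporting sign, though leftover DNA inflates it.

Fourth, if RNase lets me down, I'll try anion exchange or else 4–8 M urea washes on a column followed by refolding. Each takes most of the RNA off at least one protein, with no promise of recovered DNA binding, so I'd check and assay the product afresh.

If clean, soluble protein still leaves the probe unmoved, I'll write "no detectable binding under these conditions."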